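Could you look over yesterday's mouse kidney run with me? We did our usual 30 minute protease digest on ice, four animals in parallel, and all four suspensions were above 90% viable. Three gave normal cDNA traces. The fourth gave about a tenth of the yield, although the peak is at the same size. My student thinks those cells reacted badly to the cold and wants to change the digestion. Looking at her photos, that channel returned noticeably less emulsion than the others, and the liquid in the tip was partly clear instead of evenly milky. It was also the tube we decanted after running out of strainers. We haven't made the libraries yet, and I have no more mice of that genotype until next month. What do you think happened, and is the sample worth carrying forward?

This looks like a partial clog in that channel, most likely from a tubule fragment or clump in the unstrained suspension. Low emulsion volume is typical of a clog, and fewer droplets means fewer captured cells and less cDNA of normal size. The partly clear liquid could also mean a wetting failure, where droplets don't form properly. I'd leave the digestion alone, since all four samples had the same cold treatment and good viability, and three worked.

I would make the library, because it costs little compared with waiting a month. Use the usual fraction of the cDNA, keep the rest, and choose the index PCR cycles for the measured input, probably three or four more than the others. Avoid reamplifying the cDNA, which won't restore lost complexity. Then sequence shallowly, around 10 to 20 million reads, before giving it a full share of a run.

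The barcode rank plot is the quickest way to decide. A clear knee, with genes per cell and cell types resembling the other samples at matched reads per cell, means you have a small but usable sample. Keep it for pseudobulk comparisons of abundant populations such as proximal tubule, and check that your conclusions hold without it. It will probably be too thin for rare cells or proportions. If there is no clear knee, or most barcodes mix markers from unrelated lineages, partitioning failed and I'd drop it. In that case, use next month's mice with controls alongside, so that genotype isn't confounded with batch.

Next time, pass every sample through a 30 to 40 µm strainer just before counting and loading, and check for clumps under the microscope. The 35 µm caps on flow tubes make a good backup. Keep leftover cells on ice until you've seen the emulsions, so you can reload straight away. Also send your student's photos and the lot numbers to the manufacturer, as they often replace reagents for documented clogs.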